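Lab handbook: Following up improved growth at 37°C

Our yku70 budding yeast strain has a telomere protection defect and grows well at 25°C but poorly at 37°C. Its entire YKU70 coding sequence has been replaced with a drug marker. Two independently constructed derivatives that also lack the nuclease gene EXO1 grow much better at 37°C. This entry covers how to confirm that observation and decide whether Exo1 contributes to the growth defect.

Rescue of heat sensitivity can mislead when the allele encodes an unstable protein. Cells may regain that protein, sometimes through an acquired suppressor, and such strains need an immunoblot at restrictive temperature before interpretation. Here the coding sequence is gone. There is no Yku70 to stabilize or overproduce, so that blot would tell you nothing. Use the ordinary procedure of rebuilding the strain and confirming its growth.

1. Verify both deletions by PCR, checking the marker junctions and the absence of each coding sequence. This catches misplaced cassettes and mixed-up stocks.

2. Cross the single mutants, dissect tetrads, and germinate the spores at 25°C. Keep several of each genotype. Siblings make well-matched controls and show whether better growth is inherited with the EXO1 deletion.

3. Grow the wild type, both single mutants and the doubles at 25°C for a similar number of generations. Comparable histories matter because telomere phenotypes can change with passage.

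4. Adjust the cultures to equal density and spot tenfold dilutions on two plates of the same medium. Put every genotype on each plate so that differences in inoculum or agar cannot pass for rescue.

5. Incubate one plate at 25°C and the other at 37°C, and photograph them after two and three days. The cooler plate confirms equal loading. Check the warm incubator with a thermometer, because a small drift can change this phenotype.

6. Transform a double mutant with EXO1 on a low-copy plasmid or with empty vector, and repeat the spots on selective medium. Returning the gene should bring back heat sensitivity, which ties the effect to EXO1 itself.

7. If the doubles consistently outgrow their yku70 siblings and the plasmid reverses the advantage, conclude that Exo1 contributes to the poor growth of cells lacking Yku70 at 37°C. Freeze the verified strains promptly so that later work starts from the same material.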